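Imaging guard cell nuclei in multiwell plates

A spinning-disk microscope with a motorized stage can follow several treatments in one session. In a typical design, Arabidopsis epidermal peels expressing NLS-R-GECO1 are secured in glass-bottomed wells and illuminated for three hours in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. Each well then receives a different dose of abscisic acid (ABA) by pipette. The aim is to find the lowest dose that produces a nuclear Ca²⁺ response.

Most people would first image the wells as they stand, expecting low calcium and high potassium to keep the cells quiet. However, 20 µM CaCl₂ can itself drive repeated nuclear fluctuations. These resemble the irregular responses to ABA, so an ineffective dose can look active.

Open the stomata in full buffer, but replace it with the same buffer without CaCl₂ before recording. Exchange the liquid several times, since a static well has no flow to clear residual calcium. No chelator is needed. Wash only the wells you are about to image, because prolonged withdrawal could weaken responses.

Image every ten seconds for five minutes, add ABA prepared in the wash buffer, and continue for 45 minutes. Finish with five minutes in 100 mM CaCl₂ to verify the sensor. Express each trace as (F − F₀)/F₀, where F₀ is its baseline mean, and compare areas under the curve with vehicle controls.

The evidence for this practice is limited, so first compare both buffers in your plates for the full duration, and confirm that washed wild-type cells respond to ABA.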